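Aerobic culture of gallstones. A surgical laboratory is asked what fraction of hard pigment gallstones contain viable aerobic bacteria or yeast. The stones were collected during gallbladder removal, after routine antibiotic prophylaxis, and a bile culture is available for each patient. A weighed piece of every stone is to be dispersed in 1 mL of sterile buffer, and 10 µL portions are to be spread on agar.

A hurried survey could understate the fraction, counting stones as sterile when their organisms simply never left the fragments. Each plate samples one hundredth of the suspension. A preparation that frees 300 viable cells gives three colonies on average, whereas one that frees 50 gives an empty plate more often than not. Near this limit, the way a stone is broken decides whether it is called positive.

Bead beating is therefore preferable to a quick hand grind. Seal the piece and its buffer in a reinforced tube with metal beads, and beat once for 15 seconds at about 8,000 rpm, adjusting to the shortest run that yields a slurry. Inoculate blood and MacConkey agar, incubate for 48–72 hours at 37°C in 5% carbon dioxide, and identify even scant growth. Each colony corresponds to 100 CFU/mL.

The expectation that such a run releases more than it kills rests on limited experience with kidney stones. Confirm it for gallstones by randomizing equal portions to beating and grinding, and compare any additional isolates with blanks and bile cultures.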